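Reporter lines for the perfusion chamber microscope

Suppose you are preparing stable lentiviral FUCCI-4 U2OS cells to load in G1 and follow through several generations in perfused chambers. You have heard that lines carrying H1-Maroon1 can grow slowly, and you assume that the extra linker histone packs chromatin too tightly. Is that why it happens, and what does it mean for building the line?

H1-Maroon1 may slow these cells, but neither the size nor the cause of the slowdown is established. Chromatin packing is a guess, and viral dose or selection could be responsible instead of the fusion.

1. Delete the marker before packaging, because the edit is cheap and Cdt1, SLBP and Geminin already identify all four phases. Open the mTurquoise2-SLBP plasmid with EcoRI, gel-purify the backbone, close it by ligation and sequence the junction.

2. Count transduced and parental cells side by side for three to four days, since deletion may not address the cause. If the line lags, review viral dose, selection and the other reporters.

3. Load the chambers with cells sorted for low Geminin, low Cdt1 and moderate SLBP, at least 48 hours after passaging. Exclude those brightest for both Cdt1 and SLBP, because they bear quiescence or senescence markers, cycle late and sometimes stay arrested for days.

4. Segment on the three channels combined, as there is no histone signal. This misses nuclei in cytokinesis, so confirm each link between mother and daughters by eye.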